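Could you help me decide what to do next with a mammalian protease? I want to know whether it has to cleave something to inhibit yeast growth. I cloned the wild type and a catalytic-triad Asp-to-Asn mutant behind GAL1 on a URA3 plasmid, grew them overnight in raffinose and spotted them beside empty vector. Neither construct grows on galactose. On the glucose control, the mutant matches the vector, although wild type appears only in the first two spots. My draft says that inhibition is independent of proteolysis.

GAL1 still makes a little protein on glucose, and a little of a potent enzyme can process enough targets to inhibit growth. Your plates therefore test low and high expression, and the low-expression result supports a requirement for proteolysis. A triad substitution can leave slight activity, which may be enough to stop growth once expression rises by orders of magnitude. Two blank galactose rows cannot establish independence, so hold that sentence and repeat the assay this way.

1. Transform afresh and record whether wild-type colonies are unusually few or small. Keep everything in glucose medium lacking uracil. Your raffinose overnight lifts repression and may favor suppressors.
2. Bring several independent transformants of each construct to an OD600 of 1.0, then dilute in fivefold steps. You must rely on these matched cultures for loading, since the glucose plate cannot verify it.
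3. Place 4 µL spots of vector, wild type and mutant on selective plates with each sugar. Allow three to five days at 30°C.
4. Read glucose first, then galactose, judging each against its own vector row. If the mutant extends k dilutions beyond wild type, the difference is approximately 5^k-fold.
5. Base your claim on the plate where the mutant grows and wild type suffers. A reproducible gap on glucose counts even if galactose stays blank.

Should both grow normally on glucose this time, turn to galactose. If both still fail there, the test is saturated and you need intermediate expression from a titratable promoter. Should both fail on glucose, use fewer plasmid copies or a weaker promoter.

Finally, blot for the mutant after a short induction. Leak and residual activity are inferences, with thin support from a different enzyme family, and the protein itself might be harmful in bulk. Measure the mutant's cleavage activity in vitro, or also replace its nucleophile. If that double mutant grows on galactose at comparable abundance, leftover proteolysis is the likely explanation.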